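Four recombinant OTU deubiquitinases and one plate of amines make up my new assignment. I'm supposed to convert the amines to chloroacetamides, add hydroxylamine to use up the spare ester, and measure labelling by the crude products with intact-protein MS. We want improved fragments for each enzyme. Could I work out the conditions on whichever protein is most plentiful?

One enzyme can't speak for the others. Some OTU deubiquitinases lose their MS signal with quenched libraries while relatives keep it, judging from screening practice rather than controlled comparisons.

For each protein, I'll compare absolute signal with DMSO, quenched reagent blank and unquenched reagent blank in one run. Tolerant proteins keep the quench, and failure in both blanks means purifying the products. I expect a sensitive protein to match DMSO only with the unquenched blank. Those I'll screen unquenched with reagent-only controls, rejecting multiple labelling and confirming hits as purified compounds.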